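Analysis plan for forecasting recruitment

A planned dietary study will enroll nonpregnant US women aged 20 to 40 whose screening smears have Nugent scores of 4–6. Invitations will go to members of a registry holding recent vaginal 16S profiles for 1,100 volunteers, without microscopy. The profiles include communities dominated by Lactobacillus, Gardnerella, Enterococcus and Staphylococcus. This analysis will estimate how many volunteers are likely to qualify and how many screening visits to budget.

Profiles will be assigned to fixed reference subtypes, and eligibility will be projected from each subtype's observed smear scores. Enterococcus- and Staphylococcus-dominated profiles will provisionally be classed as most likely 0–3, and therefore unlikely to qualify. Summing morphotype points would place them at 4–6 for lacking lactobacilli, but their smears most often score lower, so that approach would inflate the forecast. Because evidence for these rare subtypes is sparse, we will pair fresh profiles with blinded smears during early screening and revise each subtype's yield before fixing the budget.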